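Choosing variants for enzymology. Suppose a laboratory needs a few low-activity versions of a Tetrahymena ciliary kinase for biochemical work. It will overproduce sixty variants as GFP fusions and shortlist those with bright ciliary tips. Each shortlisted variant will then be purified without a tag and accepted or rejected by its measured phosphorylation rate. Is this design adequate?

Assay every shortlisted variant against wild type under the same conditions, because that measurement supports the conclusion. Tip brightness is a useful hint of low activity.

An overproduced mutant's accumulation can depend on its tag even when the wild type's location does not. A claim about where the mutant goes would therefore require retagging both proteins. Here the images only select candidates, and a slow enzyme is slow whether or not it reaches tips untagged. One tag is enough. Proceed with GFP and keep the variants that the assay confirms.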